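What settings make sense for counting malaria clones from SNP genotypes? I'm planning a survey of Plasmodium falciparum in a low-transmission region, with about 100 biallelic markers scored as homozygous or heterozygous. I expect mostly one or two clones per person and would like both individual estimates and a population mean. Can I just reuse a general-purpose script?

Look at the script's maxCOI first if it calls THE REAL McCOIL's categorical method. With that cap at 20 and the default starting multiplicity of 15, some single-clone infections in simulated low-transmission falciparum data get estimates in the teens without a single heterozygous call. This inflates the mean, and having 100 markers doesn't prevent it. Accuracy improves when the cap matches the real maximum.

Why would it do that? The badly affected samples have many missing calls, more minor-allele than major-allele calls, or both. Those features may drive estimates up, as may poorly fitted allele frequencies, or the sampler may fail to converge from its high start. These are possible explanations, and your next step doesn't depend on which is right.

Use a locally realistic cap, start within it, and report both numbers. The largest value in earlier independent local reports is a first candidate, though its benefit is unproven. Afterwards, pull out every sample with no heterozygous calls. Expect about 1, and read anything much higher as a probable artifact.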